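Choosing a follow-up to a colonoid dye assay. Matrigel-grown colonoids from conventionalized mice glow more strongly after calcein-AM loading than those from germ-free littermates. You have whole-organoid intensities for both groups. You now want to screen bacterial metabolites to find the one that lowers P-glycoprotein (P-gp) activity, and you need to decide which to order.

Postpone the screen, because P-gp activity may actually have risen. Colonization can induce both P-gp and the carboxylesterases that make calcein-AM fluorescent. Apical-in colonoids also retain exported dye in their lumens. An esterase explanation is unproven, so check hydrolysis per unit protein in lysates.

Establish the direction first. Measure digoxin permeability both ways across intact monolayers on inserts, with and without tariquidar. Divide basolateral-to-apical permeability by the reverse, and compare the inhibitor-sensitive efflux between groups. Screen for a suppressor only if colonization lowers it, using transport as your readout.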